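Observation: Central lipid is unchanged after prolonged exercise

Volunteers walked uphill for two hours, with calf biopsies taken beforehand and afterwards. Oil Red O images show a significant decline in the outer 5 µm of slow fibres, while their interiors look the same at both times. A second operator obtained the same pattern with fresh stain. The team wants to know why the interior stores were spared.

Possible cause: They may not have been spared. Oil Red O leaves many droplets undetected and weights the signal towards the membrane, which can conceal a central loss as large as the peripheral one. Changing the operator or the bottle reproduces that bias.

Action: Mount unused sections from each person's two biopsies together. Fix them, label fibre type and laminin, and give them 20 minutes in BODIPY 493/503, protected from light. Photograph within about 24 hours. In at least 13 slow fibres per biopsy, measure 100 × stained area / region area at a common threshold. Analyse the interior against both 5 µm and 2 µm bands, and test whether the change over time differs by region.

Interpretation: If the interior now loses lipid, withdraw the sparing explanation. If the pattern persists, it gains support, although the evidence favouring BODIPY is slim and electron microscopy would be a firmer check. If no tissue remains, write that peripheral staining fell and that central use cannot be excluded.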